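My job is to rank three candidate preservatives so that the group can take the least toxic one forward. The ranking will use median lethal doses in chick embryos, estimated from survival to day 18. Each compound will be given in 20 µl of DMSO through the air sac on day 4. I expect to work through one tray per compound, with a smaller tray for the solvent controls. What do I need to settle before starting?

My ranking depends on those deaths belonging to the compounds. In practice, early embryos left upright after air sac DMSO die more often, even when the wait lasts only minutes. Bigger or slower trays would stand longer, so I could reject a good preservative because of my own pace, and the quick control tray wouldn't correct for it. I'll have melted paraffin and a horizontal rack beside me. Every egg, controls included, gets injected, sealed and laid down before I touch another. I'll incubate them on their sides, with turning, before and after dosing.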